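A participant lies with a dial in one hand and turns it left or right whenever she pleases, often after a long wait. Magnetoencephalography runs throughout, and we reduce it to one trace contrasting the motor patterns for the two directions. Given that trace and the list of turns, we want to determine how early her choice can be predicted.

Suppose the trace flips randomly between two states, at rate k each way. Its relaxation time is τ = 1/(2k), and states separated by time t agree with probability ½ + ½exp(−t/τ). Let an independent gate open at rate g, producing whichever turn matches the current state.

Looking back from turns, accuracy is therefore ½ + ½exp(−t/τ). It rises to perfection on a timescale fixed entirely by τ.

Looking forward from an arbitrary moment, the wait is exponentially distributed. Averaging over it gives accuracy ½ + ½gτ/(1 + gτ). For rare turns this approaches chance, although the aligned curve is unchanged. Waits near τ allow real prediction.

Only the forward quantity measures forecasting. So sample past-only windows regularly, label them left, right or nothing per horizon, and retain natural frequencies. Require lower held-out log loss than a signal-free model, scoring direction separately from timing.

Permuting labels yields a flat ½, which even this undecided process beats. The appropriate aligned null instead simulates the trace's fitted transitions with random gating at her turning rate. Our model is idealized, so run that simulation to see how much of her curve it explains.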